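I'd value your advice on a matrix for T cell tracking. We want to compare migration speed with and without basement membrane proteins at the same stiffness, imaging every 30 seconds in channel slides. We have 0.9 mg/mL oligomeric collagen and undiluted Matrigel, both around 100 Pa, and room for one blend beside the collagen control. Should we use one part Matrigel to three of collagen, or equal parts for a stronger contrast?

Your ratio sets two things at once: how much new material arrives, and how much of the original framework is left. Fibrous frameworks depend on their junctions, and weaken sharply as they are spread thinner. A filler that has itself been diluted may be unable to make up the difference.

Equal parts would take your collagen down to 0.45 mg/mL, which without the Matrigel would mean a four- to eightfold fall in G′. T cells squeeze through and follow the structures around them, so a speed difference that you credited to basement membrane proteins could be physical.

Choose one part to three. At about 25% Matrigel this formulation retains its stiffness and branching, whereas at 50–75% it is softer than both unmixed gels, probably because dilution and disrupted connections outweigh pore filling. Dilution arithmetic alone wouldn't predict that plateau, and the evidence for it is narrow, so confirm it with your own lot. Set at least three samples each of blend and control on the rheometer for 30 minutes at 37 °C, and compare them at 1 Hz and 1% strain. Then check your slides by confocal reflection, which should show branched fibrils in both.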